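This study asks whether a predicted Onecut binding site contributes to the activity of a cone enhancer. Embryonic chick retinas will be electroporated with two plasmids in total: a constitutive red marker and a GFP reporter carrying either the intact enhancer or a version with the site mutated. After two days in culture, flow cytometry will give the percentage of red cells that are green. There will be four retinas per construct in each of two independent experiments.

The electroporation mix contains only a reporter and a marker, so the two groups differ by a few bases of reporter DNA and neither receives an effector. When a dominant-negative repressor fusion is compared with its repressor domain alone, the fusion can raise unrelated enhancers too, and candidates must be judged against an enhancer from another cell type. No such protein is expressed here. We will therefore compare the two constructs directly, without a reference enhancer.

Each retina will count as one replicate. We will apply identical gates to all samples and calculate the percentage of marker-positive cells expressing GFP. Log percentages will be modeled with construct and experiment as factors. We will report the mutant-to-intact ratio, its 95% confidence interval, and the raw percentages, noting any values too close to zero for a stable ratio.

A significant change in the same direction in both experiments will be taken to show that the mutated bases contribute to enhancer activity. Identifying the protein that binds them would require separate evidence.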